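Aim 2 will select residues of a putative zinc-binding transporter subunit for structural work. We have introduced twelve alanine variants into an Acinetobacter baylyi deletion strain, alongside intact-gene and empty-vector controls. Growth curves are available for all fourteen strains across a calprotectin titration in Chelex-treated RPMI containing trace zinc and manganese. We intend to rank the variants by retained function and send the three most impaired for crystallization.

A ranking from the existing curves could label essential residues as dispensable. Calprotectin depletes both trace metals, and manganese starvation holds back even the intact-gene control. The span between functional and inactive transporters may then be mostly noise.

We will therefore rank from new titrations, covering 0–400 µg/mL, with manganese at 25 µM final and zinc omitted. The highest dose binds only about 17 µM manganese.

Because this design has not worked uniformly across labs, we will first verify that the two controls tolerate the supplement and separate reproducibly. That pilot will fix the scoring dose and time, starting from 10–12 hours.

After reviewing the curves, we will calculate R, each strain's growth divided by its growth in the same medium without calprotectin. Retained function will be (R of variant − R of empty vector) / (R of intact gene − R of empty vector).

Parallel plates will receive neither metal, 25 µM zinc, or both. Variants will advance only if they express normally, lag with manganese alone and recover with zinc. If the controls overlap, we will report no ranking.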